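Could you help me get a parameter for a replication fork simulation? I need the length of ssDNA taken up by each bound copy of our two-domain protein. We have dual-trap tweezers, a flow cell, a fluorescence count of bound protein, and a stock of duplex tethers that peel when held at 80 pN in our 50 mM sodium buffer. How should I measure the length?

Dividing a length change by a protein count assumes that the material feels the same tension before and after binding. If binding brings a second support into use, the tension in the first drops, and its elastic recoil gets counted as length taken up.

Your peeled tethers offer such a support, since the complementary strand usually stays attached. Coupling to it is the probable reason that melted duplex can exaggerate compaction as much as tenfold. I can't tell whether your protein does this, but if so, your simulation would reel in DNA that the protein never absorbs.

Shifting 80 pN from one strand onto two shortens a tether without compacting either, so work out that amount first. Fit bare ssDNA to the extensible freely jointed chain and subtract the extension at 40 pN from that at 80 pN. Expect about 0.05 nm/nt. Don't convert a duplex signal of that size or less into length per protein. Instead, attach both beads to one strand, remove the other with exonuclease, and check the bare curve. Measure shortening and protein count on that tether across several forces, and take your parameter from the force nearest the one you simulate.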